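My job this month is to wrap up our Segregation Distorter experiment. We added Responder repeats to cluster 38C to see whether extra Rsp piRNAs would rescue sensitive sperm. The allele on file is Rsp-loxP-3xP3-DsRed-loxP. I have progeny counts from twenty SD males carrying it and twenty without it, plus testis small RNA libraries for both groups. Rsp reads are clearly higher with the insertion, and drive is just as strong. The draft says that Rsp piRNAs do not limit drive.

The allele name tells me that 3xP3-DsRed was never removed. A promoter that strong inside 38C might leave the Rsp RNAs countable but nonfunctional, so the libraries cannot justify the draft's claim. Such masking is known from just one construct, and its mechanism is a guess, but I can check cheaply.

I will pass the chromosome through Cre flies, keep DsRed-negative descendants lacking Cre, and confirm by PCR that the marker left and Rsp stayed. Next I will resequence testes and rescore parental, marked, and excised genotypes on a shared background, using ten or more males apiece. Transmission is D/(D + wN), with D and N the SD and non-SD progeny and w their ratio from heterozygous females. The excised allele gives the answer.

Separately, I will try elevating native Rsp RNAs through Kipferl loss. That is supporting evidence only after replicate libraries show more Rsp piRNAs in my SD males' testes. If both routes weaken drive, DsRed probably concealed the effect. A null despite elevated RNAs after excision would apply only to this dose and SD haplotype.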